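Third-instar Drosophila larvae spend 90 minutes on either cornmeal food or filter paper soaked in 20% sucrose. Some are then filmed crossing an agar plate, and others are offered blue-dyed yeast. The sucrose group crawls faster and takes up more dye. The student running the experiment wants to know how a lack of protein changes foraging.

Start from the treatment: 200 g/L divided by 342 g/mol gives 0.58 M sucrose, enough to draw water from larvae and roughly double their drinking. Each behavioral difference could therefore reflect missing protein, missing water, or both.

Water supplies no protein, so it separates these causes. Give sucrose-treated larvae 15 minutes on plain water, then remeasure speed and yeast intake against fed larvae and larvae left on sucrose. Whatever recovers points to thirst, and whatever persists may be nutritional. Expect roughly normal crawling. It follows that extra yeast eating cannot establish why larvae speed up.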